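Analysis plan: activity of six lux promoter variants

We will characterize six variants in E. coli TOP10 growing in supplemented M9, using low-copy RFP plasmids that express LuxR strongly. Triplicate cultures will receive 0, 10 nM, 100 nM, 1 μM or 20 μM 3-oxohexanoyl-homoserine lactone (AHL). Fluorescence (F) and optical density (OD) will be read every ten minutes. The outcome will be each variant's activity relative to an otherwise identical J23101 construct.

Reference wells will receive solvent only. In the presence of LuxR, AHL lowers J23101 activity by about three quarters at our top dose and by less at the others. Dosing the reference alongside the variants would therefore distort every curve and overstate its final point four- to fivefold.

After background subtraction, we will average S = (dF/dt)/OD over exponential growth. Relative Promoter Units will equal S(variant at each dose)/S(solvent-only reference). This one denominator will serve all variants and doses, and the report will identify the reference as LuxR-positive and AHL-free.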